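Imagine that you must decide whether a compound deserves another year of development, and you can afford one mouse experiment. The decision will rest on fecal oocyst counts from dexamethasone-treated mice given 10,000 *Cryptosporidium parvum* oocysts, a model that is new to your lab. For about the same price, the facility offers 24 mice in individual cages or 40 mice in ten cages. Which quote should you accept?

Twenty-four replicates sound better than ten. However, these mice shed less often when they live alone, and their counts fall several-fold to tens of times. With so little to reduce in your controls, you could abandon a good compound.

Keep them in fours, and randomize five cages to each arm. Collect pellets from every mouse repeatedly, average by animal, and compare cage means, because cagemates aren't independent. Check against figures from grouped controls that five cages can reveal the effect you care about, and accept the second quote.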